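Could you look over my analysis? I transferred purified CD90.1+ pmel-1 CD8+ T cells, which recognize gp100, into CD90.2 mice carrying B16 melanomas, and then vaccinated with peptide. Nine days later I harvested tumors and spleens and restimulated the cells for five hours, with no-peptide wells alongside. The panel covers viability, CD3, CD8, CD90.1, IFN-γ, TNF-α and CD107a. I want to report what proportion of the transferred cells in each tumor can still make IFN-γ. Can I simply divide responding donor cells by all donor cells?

Your data come from two labels read on the same cell. CD90.1 marks it as donor-derived, and trapped IFN-γ shows that it answered the peptide. The simple division is right here.

Such fractions become unreliable when tetramer staining supplies the total. Recently primed, self-reactive cells in tumors may have too few receptors, or bind too weakly, to hold a tetramer, yet still respond to abundant peptide. They then enter the numerator while missing from the denominator. Your CD90.1 antibody finds donor cells whatever their receptor density or affinity, so that cause is absent.

Gate live, single CD90.1+ T cells, keeping the CD3 and CD8 boundaries generous because stimulation dims both. Calculate 100 × IFN-γ+ donor cells ÷ all donor cells, and subtract the same percentage from the no-peptide well. Report this for each mouse, with tumor and spleen paired.

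Since a weak producer still scores as positive, also compare IFN-γ brightness, TNF-α and CD107a among the responders. You need no additional counting assay.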